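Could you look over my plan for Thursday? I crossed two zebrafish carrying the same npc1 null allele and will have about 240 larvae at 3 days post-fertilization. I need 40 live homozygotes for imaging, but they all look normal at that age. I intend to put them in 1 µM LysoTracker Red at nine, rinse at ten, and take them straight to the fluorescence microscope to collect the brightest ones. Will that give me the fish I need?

Picking at ten would put normal siblings in your mutant dish. They outnumber mutants three to one and, freshly stained, are almost as bright. What distinguishes mutants is how long they hold the dye.

Move your microscope booking to noon. After staining, rinse three times and leave the larvae in dye-free egg water for two hours, in the dark at 28.5°C. Check that known wild types stained alongside them have faded. Then keep the larvae whose olfactory placodes, the paired patches in front of the eyes, still shine strongly. Expect roughly a quarter.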